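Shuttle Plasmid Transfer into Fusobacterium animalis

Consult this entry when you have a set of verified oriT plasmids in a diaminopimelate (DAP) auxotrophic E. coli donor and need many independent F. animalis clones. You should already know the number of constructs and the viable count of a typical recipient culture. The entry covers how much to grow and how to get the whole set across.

1. For k constructs, prepare at least k × ln(20k) ÷ efficiency recipients, giving 95% confidence of complete recovery from an even pool. Assume 10^-8 to 10^-7 untreated, which is why small cultures disappoint.
2. Grow donors about 9 hours and recipients about 6, the latter anaerobically in tryptic soy broth containing 5 µg/mL hemin and 1 µg/mL menadione. Pellet (3,500 × g, 5 minutes) and wash to remove antibiotics.
3. **Incubate recipients in 12% (vol/vol) ethanol for 15 minutes, then wash to protect the donor.** This can roughly quadruple efficiency. Substituting 42°C heat risks losing that gain.
4. Combine in 1 mL supplemented broth and spin (1,500 × g, 5 minutes) to promote contact.
5. Mate anaerobically for 18 to 20 hours at 37°C on Columbia agar containing hemin, menadione and 300 µM DAP, which sustains donors.
6. Select anaerobically without DAP to eliminate donors, using 5 µg/mL thiamphenicol where appropriate. Genotype to confirm coverage.
7. Validate new strains beforehand, since step 3 has only single-strain support. Compare survival and total yield after ethanol, heat and neither, in replicate.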